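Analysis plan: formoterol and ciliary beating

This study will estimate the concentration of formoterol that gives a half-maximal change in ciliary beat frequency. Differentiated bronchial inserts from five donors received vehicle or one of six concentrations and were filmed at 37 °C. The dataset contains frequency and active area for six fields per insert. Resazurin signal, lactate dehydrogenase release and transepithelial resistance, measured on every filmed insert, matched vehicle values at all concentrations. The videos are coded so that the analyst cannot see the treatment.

Active area becomes an unreliable check on frequency when a dose series kills tissue, because motion in a destroyed culture can generate plausible values for both. Here, three independent health measures on the filmed inserts show no cytotoxicity at any concentration. We will therefore use ordinary video quality control and retain all inserts.

A field's frequency will be accepted when its active area exceeds the noise floor of the imaging system and playback shows beating. Other fields will be marked as not quantifiable for frequency, although their area values will be kept. Fields will be averaged within each insert, and insert means will be expressed relative to vehicle from the same donor and run.

We will fit a four-parameter logistic curve to frequency against log concentration, allowing for differences between donors, and report the half-maximal concentration with its 95% confidence interval. Active area will be summarized as a secondary outcome. If the data do not define a curve, we will report the highest concentration without an effect and the lowest with one.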